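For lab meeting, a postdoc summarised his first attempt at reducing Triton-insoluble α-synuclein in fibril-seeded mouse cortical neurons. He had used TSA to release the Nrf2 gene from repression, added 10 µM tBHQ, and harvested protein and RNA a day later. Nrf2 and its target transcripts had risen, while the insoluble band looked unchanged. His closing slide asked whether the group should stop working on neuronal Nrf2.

Stopping would be premature, because tBHQ can produce this pattern even when Nrf2 is capable of helping. From roughly 10 µM it triggers the stress gene Jun independently of Nrf2 and starts to kill neurons. Such stress might sustain aggregation, although cancellation is only a proposed mechanism. He can check Jun in his leftover RNA today.

The most valuable next step is a fair comparison of activators. He should dose astrocytes and astrocyte-free neurons for 8 hours with CDDO-TFEA at 5, 50 and 250 nM and tBHQ at 1, 10 and 50 µM. Plotting neuronal Jun against astrocyte Srxn1 then shows stress at each level of Nrf2 activity. He needs a point with high Srxn1, baseline Jun and normal survival over 24–48 hours. The likely choice is 250 nM CDDO-TFEA, which activates about as strongly as 50 µM tBHQ.

Applied for 24 hours after 8 hours of 1 µM TSA, it should weaken the insoluble band while sparing soluble monomer. That decrease should require both drugs and disappear in Nrf2-knockout cultures.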